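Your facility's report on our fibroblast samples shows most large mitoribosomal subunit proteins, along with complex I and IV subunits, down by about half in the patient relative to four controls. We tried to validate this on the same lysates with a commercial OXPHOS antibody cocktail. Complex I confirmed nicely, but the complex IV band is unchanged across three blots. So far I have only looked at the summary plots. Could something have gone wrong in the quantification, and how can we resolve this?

A quantification error is possible, but more likely both results are right. The common human cocktail represents complex IV by MT-CO2 alone, which, although mitochondrially encoded, can stay normal in fibroblasts with a mitoribosomal defect while other subunits and activity fall. Coordinated loss of the large mitoribosomal subunit with complexes I and IV fits such a defect and rests on many proteins.

I would work through it in this order.

1. Find the complex IV target on the datasheet and look up that protein in the full results table. If it is unchanged there too, the methods agree and the summary plot hid the exception. Validate with a subunit that is down in the table, trying COX4 first. Use a separate membrane, as it runs near NDUFB8.

2. Check the evidence for the decrease. Look for several complex IV subunits below all four controls, each with at least two unique peptides. MT-CO2 need not be among them. Ask us to check for imputed values, an unusually high control or skewed normalisation, and to reanalyse if needed. MT-CO1 yields few peptides, so its value alone is less secure. Stable SDHA, citrate synthase and VDAC1 would argue against simply having fewer mitochondria.

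3. If the cocktail's target is convincingly down in our data, test whether the blot can see a twofold change. Run 10 to 20 µg of patient lysate beside 100, 50 and 25% control loads and probe with an individual antibody to that target. If the top two control bands look alike, reduce the load or exposure. Warm samples at 37 °C for 15 to 30 minutes, because boiling aggregates hydrophobic subunits, particularly MT-CO1. Check band identity too, as MT-CO2 runs close to NDUFB8.

4. To confirm a functional deficiency, measure cytochrome c oxidase activity relative to citrate synthase, even if MT-CO2 is normal. If the results still disagree, run blue native PAGE. Both need fresh cell pellets, as denatured lysates won't work.

Send us the cocktail's product details and an uncropped blot image, and we can do the data checks without using any more sample.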